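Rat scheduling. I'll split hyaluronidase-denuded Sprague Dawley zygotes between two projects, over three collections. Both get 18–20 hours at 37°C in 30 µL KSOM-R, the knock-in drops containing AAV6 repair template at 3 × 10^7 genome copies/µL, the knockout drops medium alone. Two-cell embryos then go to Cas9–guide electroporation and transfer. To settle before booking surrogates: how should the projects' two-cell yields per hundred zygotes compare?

Each zygote experiences hyaluronidase, washing and transfer into a warm drop, then spends the night completing DNA replication and dividing. Rat zygotes are sensitive to cooling and pH drift during handling, but both projects share those stresses, provided each collection is split between them.

A knock-in zygote also meets about 9 × 10^8 vector genomes per drop. AAV6 crosses the zona and enters the cell, where its DNA could provoke a damage response. To reduce yield, that would have to block or delay first cleavage. The vector does not replicate, this dose is moderate for embryo work, and cleavage runs largely on maternal stores. Cas9 has not yet arrived, so there are no targeted breaks either.

The embryo could also feel dilution of its medium by vector buffer. However, a typical stock of 10^9–10^10 copies/µL would contribute only about 0.3–3% of the drop, which is unlikely to matter.

After 18–20 hours, healthy fertilised embryos in both groups should be at the two-cell stage, which lasts long enough to absorb small delays. Yields per hundred zygotes should therefore be about equal, and surrogates can be booked using the same customary cleavage rate for both projects, with the usual allowance for electroporation losses.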